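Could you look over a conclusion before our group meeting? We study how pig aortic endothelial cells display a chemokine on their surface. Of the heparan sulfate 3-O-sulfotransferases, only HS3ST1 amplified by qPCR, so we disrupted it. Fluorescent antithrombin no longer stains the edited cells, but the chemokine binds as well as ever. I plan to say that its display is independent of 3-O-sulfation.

For now, say that display does not require HS3ST1-dependent, antithrombin-binding heparan sulfate. Your cells could retain most of their 3-O-sulfate. Antithrombin sees only some motifs, and products can be present when transcripts are undetectable, so both checks can overlook the same chains. Evidence for such a large remainder is limited, so measure it in your pig cells.

1. Treat about four million cells per genotype with protease. Add a carbon-13 recovery standard, isolate heparan sulfate by anion exchange, and desalt.
2. Spike in carbon-13 oligosaccharides representing several 3-O-sulfated motifs. Digest with heparin lyases I and II, then add labeled disaccharides.
3. Tag with 2-aminoacridone and run LC-MS/MS. Be sure to include tetrasaccharides, because many 3-O-sulfated sites end up there.
4. Multiply each native-to-standard peak area ratio by the amount of standard. Compare individual species and their sum between genotypes, checking recovery and N-, 2-O- and 6-O-sulfation.

You can call the structures that vanished dispensable. Any that persist, or lie outside your panel, could still be holding the chemokine.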